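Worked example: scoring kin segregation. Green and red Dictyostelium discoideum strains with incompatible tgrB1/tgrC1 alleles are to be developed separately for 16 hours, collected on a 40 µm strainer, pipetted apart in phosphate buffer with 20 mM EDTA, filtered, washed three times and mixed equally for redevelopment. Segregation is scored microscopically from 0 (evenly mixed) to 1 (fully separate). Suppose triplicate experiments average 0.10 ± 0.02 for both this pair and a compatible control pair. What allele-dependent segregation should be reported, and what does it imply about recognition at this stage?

I need to separate the segregation caused by the alleles from the patchiness that any mixture shows. The compatible pair supplies that baseline, so I subtract 0.10 from 0.10 and get zero. If the two uncertainties are independent and of the same kind, they combine to about 0.03.

Before interpreting that, I wonder whether dissociation could have removed the means of recognition. EDTA disrupts calcium-dependent adhesion, but TgrB1 and TgrC1 are transmembrane proteins that mediate EDTA-resistant contacts. There is no protease to cleave them, and three washes remove the chelator. To erase strong segregation, the treatment would have to disable most of these proteins throughout reaggregation, which seems unlikely.

I also wonder whether the cells still represent the 16-hour stage, since dissociated cells can begin to dedifferentiate. Without food, however, they generally reaggregate and retrace development quickly. A substantial return to the aggregation stage should also favour segregation, because that is when incompatible strains normally sort, so it is a poor explanation for even mixing. Early cells put through the same dissociation would be a useful demonstration that the assay detects sorting.

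I would report allele-dependent segregation of 0.00 ± 0.03, stating whether the error is a standard deviation or a standard error. Cells developed for 16 hours, around the slug stage, mix as well with an incompatible partner as with a compatible one. Given that these alleles drive segregation during aggregation, the likeliest reading is that kin discrimination is stage dependent and has been lost or greatly weakened by this point. That conclusion concerns sorting behaviour and does not require that the Tgr proteins have disappeared or stopped binding.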